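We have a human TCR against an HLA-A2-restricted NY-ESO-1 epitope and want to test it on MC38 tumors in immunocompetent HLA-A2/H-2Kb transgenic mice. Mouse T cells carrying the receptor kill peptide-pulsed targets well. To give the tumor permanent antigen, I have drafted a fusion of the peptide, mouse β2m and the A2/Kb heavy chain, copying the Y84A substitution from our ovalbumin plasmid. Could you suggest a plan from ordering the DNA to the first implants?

Change the draft before ordering. With mouse β2m and Y84A, an A2/Kb single-chain trimer can fail to stimulate even a proven TCR. The usual alternative, a disulfide trap between Y84C and the linker, can fail just as completely with mouse β2m. That subunit may destabilize the human domains, or the substitutions may disturb presentation. Expressing full-length antigen beside the heavy chain is an unreliable fallback, even with a ubiquitin tag, since mouse cells may process or load the epitope poorly.

Order these segments, starting at the N-terminus:

1. Place the human β2m leader directly before your epitope.
2. Follow with a cysteine-free, 15-residue glycine-serine linker.
3. Add mature **human β2m**.
4. Follow with a 20-residue glycine-serine linker.
5. End with the membrane-anchored heavy chain, carrying **native Y84 and H74L** in mature numbering. Keep A2 α1 and α2 joined to Kb α3, which engages mouse CD8.

Make an irrelevant-epitope version too, then validate both:

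1. Test your T cells on pulsed MC38 expressing the untethered heavy chain, pretreating with IFN-γ if HLA is low. This distinguishes receptor problems from construct problems.
2. Stain the trimer lines for surface human β2m.
3. Pilot killing and cytokine assays on both lines, including undiluted supernatant because the signal may be near background.
4. If recognition fails, change β2m species and groove substitutions independently, selecting by specific response.
5. Include a nearly nonbinding TCR in each tumor line, since abundant tethered antigen can flatter weak receptors.
6. Compare engineered and parental tumor growth in your transgenic mice. Human β2m need not provoke rejection.

This is the best-supported starting design, but the evidence is narrow, so revalidate every epitope. Which change restores recognition is unknown, and H74L, although reported to stabilize peptide binding, may be unnecessary. Success will not demonstrate natural processing of NY-ESO-1.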